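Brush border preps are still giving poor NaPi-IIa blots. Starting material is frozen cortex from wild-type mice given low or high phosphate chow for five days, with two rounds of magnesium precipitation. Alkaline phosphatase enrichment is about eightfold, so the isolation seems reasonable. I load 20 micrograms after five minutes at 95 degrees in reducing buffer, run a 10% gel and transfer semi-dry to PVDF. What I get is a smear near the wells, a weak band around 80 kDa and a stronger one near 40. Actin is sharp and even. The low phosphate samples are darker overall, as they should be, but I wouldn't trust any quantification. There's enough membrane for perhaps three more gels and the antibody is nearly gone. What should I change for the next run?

Stop boiling the samples. NaPi-IIa is a hydrophobic, multipass membrane protein that can aggregate at 95 degrees, which would explain both the smear near the wells and the weak 80 kDa band while actin looks fine. Take membrane that has never been heated and incubate it in sample buffer with a final 2% SDS for 20 to 30 minutes at room temperature, or 15 minutes at 37 degrees. Previously boiled aliquots are unlikely to recover.

The 40 kDa band is probably real NaPi-IIa. The protein can be cleaved into two roughly equal halves held together by a disulfide bond, so reduction releases a fragment of this size. Leaving out the reducing agent should move much of that signal to 80 to 90 kDa, where glycosylation normally makes the band broad.

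Use the first gel to compare one low phosphate sample three ways: boiled and reduced, unheated and reduced, and unheated without reductant. Add a high phosphate sample in the last condition, which I expect to work best. Ten micrograms per lane should be enough. Leave empty lanes between reduced and nonreduced samples, because reductant diffuses sideways. That leaves two gels for the real comparison.

If the smear clears but 80 kDa stays weak, stain the gel after transfer. Substantial leftover protein calls for wet transfer, about 100 V for 60 to 90 minutes in the cold with 10% methanol. If the 40 kDa band persists without reduction, suspect proteolysis during preparation, and make the next batch ice cold with fresh protease inhibitors. Your eightfold enrichment is adequate, so I would otherwise leave the isolation alone.

To stretch the antibody, incubate overnight at 4 degrees in a sealed bag with 2 to 3 mL, then save the solution with 0.02% azide for reuse. Quantify unsaturated exposures against a total protein stain, and if both bands remain, report each along with their sum.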